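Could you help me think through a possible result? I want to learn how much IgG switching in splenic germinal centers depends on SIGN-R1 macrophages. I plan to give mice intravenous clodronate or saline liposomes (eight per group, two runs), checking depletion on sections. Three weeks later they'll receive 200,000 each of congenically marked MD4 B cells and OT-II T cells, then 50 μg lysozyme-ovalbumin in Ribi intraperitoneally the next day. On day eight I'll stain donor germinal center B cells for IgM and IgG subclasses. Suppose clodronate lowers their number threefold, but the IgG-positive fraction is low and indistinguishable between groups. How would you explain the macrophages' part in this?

It is tempting to say that the macrophages support germinal center size but not switching, but that requires donor cells that can switch. MD4 cells express their anti-lysozyme heavy chain from a randomly integrated IgM/IgD transgene, outside the endogenous heavy chain locus and without downstream gamma constant regions. They can enter germinal centers and express AID, yet essentially cannot make that receptor as IgG. The few IgG-positive events would probably be background, contaminating host cells or rare cells using endogenous heavy chains.

You might also worry about clodronate's lack of specificity. By three weeks, however, most other splenic phagocytes have largely returned while SIGN-R1 macrophages remain scarce, and your sections can confirm this.

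I would read the threefold drop as evidence that these macrophages support the formation or maintenance of the donor germinal center response. The IgG result says nothing about their part in switching, because both groups would sit at the floor whatever the macrophages do. To test that, use switch-competent knock-in cells such as SWHEL or Hy10, and measure both the fraction and number of IgG-positive donor cells. Host germinal center B cells in the same samples can switch and would provide a staining control and a preliminary answer.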